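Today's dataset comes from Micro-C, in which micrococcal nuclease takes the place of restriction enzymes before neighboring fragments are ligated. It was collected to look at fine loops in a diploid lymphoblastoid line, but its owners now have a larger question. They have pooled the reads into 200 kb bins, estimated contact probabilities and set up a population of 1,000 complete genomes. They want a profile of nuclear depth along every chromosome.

Keep contacts between chromosomes all the way down to a probability of about 0.002, and control that setting separately from the one for contacts within chromosomes. Changing the enzyme has not changed the underlying geometry. A locus has different foreign neighbors in different cells, so the information about its location is spread thinly over a huge number of pairs. Trim at one percent, or even at 0.008, and you remove enough of it to warp the depth profile.

How thinly is it spread? The number of structures carrying a contact is the population size times its probability, which here means as few as two. That is close to the least our population can represent, and we need those contacts anyway.

To build the models, begin with the frequent contacts. Decide which structures carry them, optimize the coordinates, and repeat those two operations until they converge. Then admit the next, rarer tier. Along the way, your software may announce that nearly every restraint is met. Carry on, because it is grading itself only on the contacts it has seen.

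Next, make independent runs, and plot depth profiles and A/B segregation for the last few tiers. When tiers disagree more than runs, you have not shown that the answer is stable.

Now for a caution. Our 0.002 is borrowed from idealized Hi-C simulations, and it is not a proven optimum. For a different pipeline, resolution or population size, declare one population to be the truth and simulate its map. Rebuild it three times per candidate cutoff, and pick a cutoff that returns the profiles you started with.

Look at your interchromosomal yield as well. If it is poor, bring in lamin DamID and FISH restraints where you have them. DamID is also worth considering whenever nuclei are flat. And always reserve something, perhaps TSA-seq, as an outside test, because believable folding does not guarantee correct placement.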